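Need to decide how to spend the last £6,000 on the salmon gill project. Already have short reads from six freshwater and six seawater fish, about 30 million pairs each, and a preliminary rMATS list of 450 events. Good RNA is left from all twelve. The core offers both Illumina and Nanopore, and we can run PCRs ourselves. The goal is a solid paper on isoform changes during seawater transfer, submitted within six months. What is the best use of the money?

I'd spend it on Nanopore cDNA sequencing and RT-PCR validation. Your short reads give you a reasonable replicated comparison, but a paper on isoforms needs evidence of which full transcripts change.

1. Allow about £4,000, subject to a quote, for all twelve fish, barcoded and pooled across two PromethION flow cells. Aim for 5 to 10 million reads each. If that costs too much, sequence three per group.
2. Spend about £1,500 testing 15 to 20 events in all twelve fish, with Sanger confirmation of the products. Choose well-covered events with inclusion changes above 15 percentage points and reads across every junction of both forms, and check that primers distinguish salmon's duplicated gene copies.
3. Keep £500 for repeats.

Book the run now, set aside RNA and start the PCRs while you wait. Build a gill annotation with IsoQuant or Bambu, filter it with SQANTI3, then rerun rMATS against it, using the short reads for the main statistics. This also checks your 450 events, since reference isoforms absent from gill can produce significant calls for forms your fish don't make. Keep isoforms supported in either freshwater or seawater, as pruning too hard loses real events. Check ionocyte markers too, since changing cell proportions can look like splicing regulation.

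If the core cannot deliver within about eight weeks, or nobody can analyse long reads, write an event-level paper and put the money into wider validation, ideally in independent fish. More Illumina depth is the better buy only if your key candidates have too few junction reads, roughly under 20 per fish.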